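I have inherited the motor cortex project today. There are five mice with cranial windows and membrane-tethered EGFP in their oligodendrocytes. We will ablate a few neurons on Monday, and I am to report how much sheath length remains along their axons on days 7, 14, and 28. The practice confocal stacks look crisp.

Those crisp sheaths still have axons, though. Afterward they may become bright pieces linked by faint membrane, which confocal can miss, so I would probably overstate the loss. I'll use two-photon excitation at 920 nm throughout, with detection tuned on sheaths already lacking axons. I'll trace through dim links, subtract only shortened ends and empty gaps over about 1.5 µm, and report 100 × current length / baseline length. The size of the bias is unknown, so I'll check degenerating and healthy sheaths in both modes in one sitting.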